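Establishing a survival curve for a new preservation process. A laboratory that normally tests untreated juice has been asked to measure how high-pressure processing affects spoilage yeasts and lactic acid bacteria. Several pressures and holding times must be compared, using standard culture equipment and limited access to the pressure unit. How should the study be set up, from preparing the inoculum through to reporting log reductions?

Treat sealed pouches of inoculated juice across a pressure and time grid on three independent days, and count survivors under conditions that let injured cells recover. Routine juice methods can miss these cells and overstate the kill.

Choose three to five strains per group, ideally including spoilage isolates. Grow them separately to stationary phase, adapt them to juice acidity, and prepare separate yeast and bacterial cocktails. Inoculate one batch of pasteurized juice, of recorded pH and Brix, to about 10 million CFU/mL. Seal 5 to 10 mL portions without air, double-bag and transport chilled. Include uninoculated blanks and inoculated, untreated controls that make the same trip.

Run a pilot, then try 300, 400 and 500 MPa for 1, 2, 4 and 6 minutes, shifting lower if the yeasts die too quickly. Add a zero-hold cycle at each pressure to measure killing during pressurization, and 600 MPa for 3 minutes as a commercial reference. Load duplicate pouches of both cocktails together to save cycles, and randomize run order. Pouches sharing a cycle are subsamples, so cut conditions before cutting independent runs. Fix the starting temperature and record come-up time and temperature, expecting about 3°C of heating per 100 MPa.

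Plate at a consistent interval after treatment, diluting in buffered peptone water. Use spread plates, since molten agar adds heat stress. Grow bacteria on MRS anaerobically at 30°C and yeasts on unacidified YPD at 25°C. Count from day three until numbers plateau, usually within seven to ten days. Refrigerate extra treated pouches and test them after one, seven and 28 days to detect recovery.

Calculate each reduction as the log10 count of that day's untreated control minus that of the treated sample. Plot means and standard deviations against holding time, fitting a Weibull model if curves bend and quoting D-values only if they are linear. Report blank plates as reductions greater than the measurable maximum, stating the detection limit.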